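A bioinformatician would naturally assume that a gene-function category marked "never in plants" can be deleted from a plant analysis, together with everything beneath it. But some headings were defined with animals in mind, and their subcategories hold real plant biology. The deletion removes that too.

Someone culturing single mammary cells might likewise write off wells without a visible organoid. Replating those wells reveals progenitors whose clones were simply small. In both cases, a definition fitted to the obvious members excludes others before anyone examines them.

Users of our fly facility can apply this to a common enquiry.

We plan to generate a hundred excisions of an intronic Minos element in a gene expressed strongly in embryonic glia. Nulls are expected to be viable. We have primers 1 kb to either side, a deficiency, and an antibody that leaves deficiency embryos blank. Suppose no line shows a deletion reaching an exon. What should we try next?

Begin with the lines you already have. Requiring an exon deletion defines a mutant by its most familiar form, as the animal heading defines a function. Your normal-band lines are the wells that look empty, and you might declare failure while holding a useful allele.

Minos can excise completely and leave a line with intact exons but no detectable protein. A tiny intronic deletion kilobases away is a possible cause, though unproven, and the frequency is unknown. Widening the PCR would hardly resolve so small a change.

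Your equivalent of replating is staining. Examine homozygous embryos from every line beside wild-type and deficiency embryos, and set the cutoff from variation among the controls. Cross reproducibly faint lines to the deficiency and keep those that fail to complement. Then send us the whole locus for sequencing, introns included, with the parental chromosome and an excision control whose protein and phenotype are normal.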